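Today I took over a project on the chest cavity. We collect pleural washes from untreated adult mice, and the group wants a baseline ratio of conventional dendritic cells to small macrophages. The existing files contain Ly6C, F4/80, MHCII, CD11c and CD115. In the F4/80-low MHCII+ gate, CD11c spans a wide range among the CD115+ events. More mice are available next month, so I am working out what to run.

I shouldn't assume that all those CD115+ events are macrophages. In the resting peritoneum, the ones that also carry CD11c include apparent dendritic cells. If the pleura is similar, that shortcut would shrink my numerator and swell my denominator at once. CD64 and CD206 don't settle the peritoneal mixture, so intracellular RELMα is my best candidate.

I'll do the surface stain cold, fix and permeabilize, and read RELMα against a matched fluorescence-minus-one control. For each wash, I'll take the double-positive number D and its RELMα+ share p. My provisional ratio is the CD115− CD11c+ count plus (1 − p)D, divided by the CD115+ CD11c− count plus pD.

However, the rule has only slender support in the peritoneum, and I am changing sites. I'll run peritoneal washes from the same animals alongside, and look for Ly6C+ monocytes among the RELMα− cells. Ideally, I'll also test whether pleural RELMα+ cells need CCR2 and the negative ones need Flt3L. Until then, I'll also show the ratios obtained by giving all of D to either lineage.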